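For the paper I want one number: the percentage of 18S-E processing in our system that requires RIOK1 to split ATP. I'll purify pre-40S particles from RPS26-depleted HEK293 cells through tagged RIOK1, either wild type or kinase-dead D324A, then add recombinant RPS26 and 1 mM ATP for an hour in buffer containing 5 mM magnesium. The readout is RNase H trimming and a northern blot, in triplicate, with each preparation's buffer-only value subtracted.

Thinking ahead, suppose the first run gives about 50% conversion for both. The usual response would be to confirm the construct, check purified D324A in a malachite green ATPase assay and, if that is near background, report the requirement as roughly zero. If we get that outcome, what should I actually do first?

Equal conversion would first make me wonder about the construct, or about endogenous RIOK1 in the mutant preparation. But you purify through the tagged protein, and at roughly one RIOK1 per particle, a trace of wild type could hardly process half of them without extensive exchange. Cleavage during purification is covered by your subtraction.

That stoichiometry raises a bigger problem, though. Each particle already carries its enzyme and may need only one hydrolysis event. Assuming first-order kinetics, 50% in an hour takes just 0.012 events per minute. If wild type managed one per minute, as an illustration, a mutant almost ninety times slower would still get there. And if only half the particles are competent, both preparations could reach the same plateau at very different speeds.

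Would malachite green exclude that much residual activity? With an assumed 1 µM enzyme, that rate releases about 0.7 µM phosphate in an hour, near a typical detection limit and below the 1 µM contributed by just 0.1% breakdown of your ATP. Free RIOK1 may also be less active than the particle-bound protein. D324A could therefore look dead and still do the job.

Alternatively, cleavage might really need no hydrolysis, with RPS26 alone or nucleotide binding sufficing. Your buffer blank omits both additions, so it cannot separate these possibilities.

I would first run a time course on both particle preparations, sampling at about 0, 1, 3, 10, 30 and 60 minutes. Keep RPS26 in every reaction, and run ATP alongside no-nucleotide and AMP-PNP controls. A slower mutant, with little cleavage in either control, would support a hydrolysis requirement hidden by the endpoint. Matching rates that persist with AMP-PNP would support little or none. Report the rate comparison as your number, since an endpoint percentage depends on when you stop. I can't predict which result you'll get, but I'm confident the endpoint and phosphate assay would not justify zero.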